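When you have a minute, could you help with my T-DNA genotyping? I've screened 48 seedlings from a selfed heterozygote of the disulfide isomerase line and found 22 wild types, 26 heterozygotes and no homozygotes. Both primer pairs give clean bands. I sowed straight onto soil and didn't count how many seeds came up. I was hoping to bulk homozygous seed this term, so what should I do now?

Your homozygotes probably die or never form, since you'd expect about 12 in 48. The near 1:1 ratio suggests failed transmission through pollen or ovules, although it doesn't exclude the 1:2 expected from embryo or seedling lethality.

Assuming this is Arabidopsis, the quickest check is to open five to ten green, fully elongated siliques from heterozygotes and wild-type siblings. About half the ovules remaining tiny suggests a female defect, while a quarter of the seeds turning white or brown suggests embryo lethality. Full siliques point to pollen or to losses after sowing.

Cross heterozygotes to wild type in both directions and genotype about 100 progeny each way. Normal transmission gives 50% carriers, so a shortfall identifies the affected side. Meanwhile, plate about 100 counted, selfed seeds on half-strength MS with 1% sucrose, stratify for three days, and score germination. Genotype the runts especially, because weak homozygotes rescued on plates are your best chance of seed this term.

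I'd bulk heterozygous seed now and order a second allele, since T-DNA lines can carry linked mutations or translocations that mimic these defects. Complementation would also confirm that your gene is responsible. If it proves essential, an inducible knockdown or weaker allele will give you plants to work with.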